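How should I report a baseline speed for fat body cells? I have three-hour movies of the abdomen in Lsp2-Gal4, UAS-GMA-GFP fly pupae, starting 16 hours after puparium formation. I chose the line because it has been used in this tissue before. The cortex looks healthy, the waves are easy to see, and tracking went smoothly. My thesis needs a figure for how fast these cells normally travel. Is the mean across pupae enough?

Your tracked cells express GMA-GFP, which itself changes their speed, apparently lowering it. It lacks the thick bundles and overly stable meshwork that give away Utrophin-GFP, so a healthy cortex and a history of use cannot establish normal movement. Label your current mean as the speed of GMA-GFP cells. For the baseline, switch to LifeAct-GFP, which has no significant effect on speed under Lsp2-Gal4. Confirm this by tracking nuclear mCherry with and without it, matching region and frame interval. The ratio of the group means, minus one, estimates any remaining bias.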